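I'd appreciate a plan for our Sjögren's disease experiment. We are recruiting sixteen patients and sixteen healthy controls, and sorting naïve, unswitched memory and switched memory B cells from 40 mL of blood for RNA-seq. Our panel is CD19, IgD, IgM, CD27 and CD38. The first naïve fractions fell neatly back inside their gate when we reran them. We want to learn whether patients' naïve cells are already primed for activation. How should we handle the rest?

Your only evidence of purity comes from the markers you sorted on. That shows the sorter worked, but an IgD+ CD27− memory cell would pass both times, and an excess in patients would look like priming.

Your fractions may well be fine. Although computational CITE-seq gating can put about 30% memory cells in this gate, with the amount depending on disease, fluorescence-sorted naïve cells from healthy adults seem to be nearly all unmutated. The discrepancy is unresolved and the evidence is sparse and mixed, so test your own samples.

1. Keep your panel for now. Collect IgD− CD27− cells separately, as they are mixed but rich in memory, and report all marker definitions.
2. Above all, sequence receptors from every donor's fractions, or assemble them from the RNA-seq. Expect near-germline IgM/IgD in naïve cells. Examine mutations as well as isotype to catch unswitched memory.
3. Compare mutations per sequence with that donor's memory fractions. A couple of changes do not establish contamination, while memory cells often carry around a dozen. Avoid treating read fractions as cell fractions, because plasmablasts inflate them.
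4. If the fractions are clean, leave the gates alone. Otherwise, plot CD20 against CD24 and then CD21 against CD24, enclosing the dense population with polygons. Keep CD20-low/mid, CD24-low/mid, CD21-mid naïve cells. Keep CD24+, CD20-low/mid, CD21-high switched memory cells and CD24+ unswitched memory cells.
5. Pilot any new gates in patients and controls. Expect purity gains under about a tenth and substantial losses, including CD21-low cells relevant to Sjögren's. These gates are untested on a sorter or in autoimmunity.
6. Compare contamination between groups even after refinement, which does not break its link with disease. If it differs, refit your expression model with it included, or confirm priming in individual unmutated cells before claiming an intrinsic change.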